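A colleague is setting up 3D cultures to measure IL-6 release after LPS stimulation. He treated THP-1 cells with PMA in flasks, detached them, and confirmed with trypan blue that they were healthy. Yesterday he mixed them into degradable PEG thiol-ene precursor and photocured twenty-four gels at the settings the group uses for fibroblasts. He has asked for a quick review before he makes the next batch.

For the next batch, reverse the order. Cast the gels with untreated suspension monocytes, incubate them in 200 nM PMA for 72 hours, and wash at least twice before adding LPS in PMA-free medium. THP-1 cells that are already macrophages can die after curing conditions that monocytes tolerate, so low IL-6 might simply reflect cell loss. Neither the trypan blue count nor experience with fibroblasts establishes their survival after casting. Other groups report mixed outcomes, so live/dead stain gels from both batches at matching times after curing to see whether it matters here.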